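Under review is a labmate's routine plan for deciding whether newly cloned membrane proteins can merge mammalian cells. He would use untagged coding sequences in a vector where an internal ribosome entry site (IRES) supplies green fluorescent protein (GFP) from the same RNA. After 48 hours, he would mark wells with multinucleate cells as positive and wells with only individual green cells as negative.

Accept his clear positives, but repeat each negative alongside the untagged gene alone at 18 and 48 hours. Match the backbone and DNA amount, and include empty vector, a GFP plasmid and a known fusion protein.

Glowing cells can conceal a working protein. Two species I rotavirus NSP1-1 proteins fuse human 293T cells alone at 18 hours, but not detectably from IRES constructs at about 48. How widely this applies is uncertain, though here it would cost him good candidates. He should discard nothing until the comparison is complete with working controls.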